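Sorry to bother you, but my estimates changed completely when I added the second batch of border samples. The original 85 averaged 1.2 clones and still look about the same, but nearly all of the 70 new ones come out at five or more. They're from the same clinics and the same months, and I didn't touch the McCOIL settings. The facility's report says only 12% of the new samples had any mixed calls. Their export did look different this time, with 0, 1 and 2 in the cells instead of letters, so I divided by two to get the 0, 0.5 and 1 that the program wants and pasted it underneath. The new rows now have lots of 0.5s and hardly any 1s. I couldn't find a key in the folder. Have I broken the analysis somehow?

Nothing is permanently broken, and this is almost certainly a coding mismatch. The facility probably used 0 for reference, 1 for alternate and 2 for mixed. Dividing by two would then turn every pure alternate call into 0.5, which McCOIL reads as mixed, and the few real mixed calls into 1s. That would explain both the inflated estimates and the scarcity of 1s.

1. In the untouched export, count the samples containing at least one 2. If it is about 8 of the 70, that matches the reported 12%.
2. Ask the facility to confirm the key, including how failed calls are marked and which letter is the reference at each SNP.
3. Recode into a fresh sheet so that 0 stays 0, 1 stays 1, 2 becomes 0.5 and missing calls become -1.
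4. Check that the SNP order matches and that 0 means the same allele in both batches. Plotting one batch's allele frequencies against the other's will expose most flipped SNPs.
5. Rerun all 155 together and discard the previous combined run, because the samples share allele frequency estimates.

I'd expect the new batch to land close to your original 1.2. If the count in step 1 doesn't match, ask for the export in letters and convert it as you did the first time.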